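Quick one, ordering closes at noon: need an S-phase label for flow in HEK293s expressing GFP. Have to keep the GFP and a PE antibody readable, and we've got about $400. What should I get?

Get EdU with a far-red picolyl azide detection kit. The standard choice is Thermo's Click-iT Plus EdU Alexa Fluor 647 Flow Cytometry Assay Kit in the 50-test size. The "Plus" matters, because its protected copper chemistry preserves GFP and PE, whereas the classic kit damages both. Check your price now, since it may exceed $400 without an institutional discount.

If it does, order EdU, a 647 or sulfo-Cy5 picolyl azide, and THPTA separately from a supplier such as Vector Laboratories or Jena Bioscience, plus copper sulfate and sodium ascorbate if you can't borrow them. The smallest packs should come in around your budget, but you'll need a trial run to titrate the copper. Either route needs a red laser. If you have violet instead, choose the Pacific Blue Plus kit.

Start with 10 µM EdU for one hour, harvest, fix in 4% formaldehyde for 15 minutes and permeabilize with saponin. Avoid alcohol fixation, which can cost you the GFP. For a homemade reaction, try 2 µM picolyl azide, 0.1 to 0.5 mM copper sulfate premixed with a fivefold excess of THPTA, and 5 mM fresh ascorbate added last, for 20 to 30 minutes. Wash well and add the PE antibody after the click, provided its epitope survives fixation, so the PE never meets copper.

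On the first run, include a clicked no-EdU sample, single-color controls and an unclicked GFP sample to see how much green you retain.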